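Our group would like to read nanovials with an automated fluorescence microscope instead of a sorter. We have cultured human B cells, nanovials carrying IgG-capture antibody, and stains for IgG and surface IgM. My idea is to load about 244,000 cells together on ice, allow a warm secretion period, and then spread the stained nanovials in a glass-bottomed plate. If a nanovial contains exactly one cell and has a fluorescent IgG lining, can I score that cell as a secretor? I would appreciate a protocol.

Seeing one cell in the cavity doesn't tell you whose IgG lines it. Cold bulk loading of cultured human B cells leaves false IgG signal on nanovials containing IgM-positive cells, and a microscope will record it just as a sorter would. Stray IgG from other cells is the probable cause, although cross-reactive binding is also possible. Change the loading as follows.

1. Suspend your 244,000 cells in 50 µL and add 5 µL of soluble anti-IgG, bringing this small suspension to 25 µg/mL. Doing this before the cells touch the nanovials is the key step.
2. Without washing, combine them on ice with roughly 1.4 nanovials per cell. Add 1 mL of biotin-free medium and leave the tube still on ice for an hour.
3. Rinse on a strainer twice with 1 mL of wash buffer, because any blocker remaining could compete for fresh secretion.
4. Rotate in blocker-free medium at 37 °C for 30 minutes, then stain on ice.

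Expect a fainter background that is still present. Score each lining against those around IgM-positive cells in the same plate well.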